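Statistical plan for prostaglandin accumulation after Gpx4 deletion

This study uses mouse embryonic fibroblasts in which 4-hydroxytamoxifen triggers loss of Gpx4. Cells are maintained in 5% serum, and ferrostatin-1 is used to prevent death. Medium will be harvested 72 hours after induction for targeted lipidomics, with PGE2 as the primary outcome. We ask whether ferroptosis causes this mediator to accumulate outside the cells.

Each independent run will cross induction with ferrostatin-1 treatment and include cell-free medium, giving five conditions matched for serum and duration. Cell number and death will be recorded.

The reference for rescued cultures will be uninduced cultures receiving ferrostatin-1. Vehicle is insufficient because the inhibitor can diminish basal prostaglandin release, making a persistent response look abolished. We will estimate that suppression and verify that inhibitor-only concentrations are quantifiable.

The primary contrast is log(induced/vehicle) − log(rescued/inhibitor-only), tested as the two-way ANOVA interaction. Dependence will be supported if this contrast is clearly positive and rescued/inhibitor-only lies near one. A contrast near zero will be reported as inconclusive. Absolute concentrations and 95% confidence intervals will accompany all ratios.

Net release will require induced cultures to surpass both vehicle and cell-free medium, because death also ends the uptake of oxylipins already present.

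Supporting experiments will use RSL3 as a second trigger and FSP1-overexpressing cells with and without induction. We will not infer that death itself is required, since both rescues also prevent peroxidation.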